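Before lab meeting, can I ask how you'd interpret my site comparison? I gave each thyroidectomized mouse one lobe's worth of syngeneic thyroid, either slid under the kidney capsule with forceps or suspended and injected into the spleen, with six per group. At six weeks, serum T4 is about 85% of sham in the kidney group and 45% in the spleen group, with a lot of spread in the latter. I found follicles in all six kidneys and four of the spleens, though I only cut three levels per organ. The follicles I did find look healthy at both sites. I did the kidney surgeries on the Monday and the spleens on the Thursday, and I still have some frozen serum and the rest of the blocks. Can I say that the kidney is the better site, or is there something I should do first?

Not yet. The kidney may well be better, but site changed together with tissue preparation, delivery and surgery day. My bet is that much of the gap is delivery: suspending damages follicles, and injected tissue stays in the syringe, leaks out or washes through to the liver. Healthy follicles with variable T4 fit that well. Check how finely you minced, too: pieces around 0.2 mm can disappear from the spleen, probably because few follicles escape the blade.

Before lab meeting, plot each mouse's T4 and mark the two spleens without follicles. If those two drag the mean down, the issue is probably inconsistent take. Don't call them failures yet, because three levels can easily miss a small graft. Step through the remaining blocks from both groups every 100 µm or so, keeping spare sections, and compare total follicular area with T4. Similar T4 for a given area would suggest that the spleens simply hold less tissue.

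Use the serum for mouse TSH, all on one plate, to see whether even the kidney group is still hypothyroid. Neck remnants can also supply T4, so check the necks if you kept them.

For now, I'd say, "Kidney capsule implantation restored T4 better than intrasplenic injection of suspended tissue in this pilot." That's enough to choose a working method. To claim the site itself, place identical fragments at both sites, randomise mice across surgery days, and include thyroidectomy-only controls. I'd use 0.5 to 0.7 mm pieces, but the effect of size varies between labs, so check their take in a few spleens first.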